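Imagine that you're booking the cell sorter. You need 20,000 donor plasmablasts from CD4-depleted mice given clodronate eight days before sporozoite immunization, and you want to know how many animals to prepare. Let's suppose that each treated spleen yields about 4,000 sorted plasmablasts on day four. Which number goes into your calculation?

You use the 4,000. Remember that this treatment can shrink the spleen's entire B cell population, though labs get differing results. If you were judging priming, you would check your own B cell totals and, if they had fallen, express the plasmablasts relative to them. But today you're filling a tube. Total output is the question, and the yield is what you have to work with, whatever lowers it. So divide 20,000 by 4,000, which gives five spleens, and prepare six mice to allow for a poor one.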